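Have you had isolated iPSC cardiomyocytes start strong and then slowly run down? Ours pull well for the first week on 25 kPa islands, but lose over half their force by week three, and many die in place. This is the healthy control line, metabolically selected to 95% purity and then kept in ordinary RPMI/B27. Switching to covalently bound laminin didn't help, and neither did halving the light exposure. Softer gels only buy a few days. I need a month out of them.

Rundown is a familiar problem with isolated cardiomyocytes, and my first suspect is the return to ordinary RPMI/B27. Try keeping them in glucose-free RPMI/B27 with insulin and 4 mM sodium DL-lactate from selection onwards. They may start weaker but last longer, perhaps because lactate favours oxidative metabolism. This varies between labs and may not stretch to a month, so pilot it and still expect losses.

Alternatively, once they've attached, phase in a DMEM-based maturation medium containing B27, 3 mM glucose, 10 mM lactate, 0.5% AlbuMAX, 2 mM carnitine, 5 mM creatine and 2 mM taurine.

They may also miss the support cells you selected away, so test 50% conditioned medium or cardiac fibroblasts on an insert. Run each change beside your current conditions, and force and survival over the full month should show which matters. Fill the outer wells with PBS against evaporation.

If nothing lasts a month, age them as monolayers and plate onto islands five days before each measurement.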